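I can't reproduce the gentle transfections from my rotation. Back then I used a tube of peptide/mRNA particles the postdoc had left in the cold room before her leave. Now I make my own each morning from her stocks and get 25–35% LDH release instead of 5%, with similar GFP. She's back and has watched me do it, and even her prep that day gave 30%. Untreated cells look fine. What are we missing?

My best bet is the age of the particles. Your rotation tube had been sitting in the cold, whereas everything since has been fresh, and her getting 30% too largely clears your technique. With an amphipathic peptide such as WRAP5, particles stored ready mixed at 4 °C for one to three months can become much gentler and still deliver well. Excess free peptide probably permeabilises the membranes, and during storage it may bind to the tube or join the particles. The mechanism is unproven, and the effect needs checking with your peptide and cells.

The possibilities, in order, are these:

- Storage made the complexes gentler. The fix is about a month's rest at 4 °C, or a lower dose or less peptide in fresh preps.
- The old tube had a different ratio, concentration or diluent. Check her notebook for that particular batch, including its date, and ask whether she spun, filtered or diluted it.
- The peptide stock has changed through evaporation or repeated thawing. Compare it with newly dissolved peptide, checking the concentration by A280 if it contains tryptophan.

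To separate these, make preps one month, two weeks and one week ahead, keeping them sterile and RNase-free at 4 °C in the tube type and volume she used. Check them by DLS, and sonicate for five minutes if they've become heterogeneous. Test them on one plate beside a fresh prep, fresh preps with three quarters and half the peptide, and one from new peptide. Keep mRNA dose and cell density constant, and include peptide-only, untreated and fully lysed wells. If any of the original tube survives, add that too. You can run the fresh titration this week, along with a half dose, while the others age.

If LDH falls with age and GFP holds, make a batch ahead and use it within the window you've tested. If both collapse, suspect lost material. A negative result at one month won't exclude an effect of several, but if less peptide works, you have a quicker fix anyway. If neither helps, lower the total dose or replace the medium after one to two hours, collecting that medium for LDH so that you don't simply discard the evidence.

It's also worth asking whether her own fresh preps ever gave 5%. If they did, move the stocks to the top of the list.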